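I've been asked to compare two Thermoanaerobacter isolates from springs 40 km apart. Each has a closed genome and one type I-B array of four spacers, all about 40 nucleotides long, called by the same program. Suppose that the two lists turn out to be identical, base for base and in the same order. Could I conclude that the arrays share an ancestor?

I would be relying on boundaries drawn from only five repeat copies. With so few, a finder can leave part of the repeat on every spacer, probably because degenerate outer copies shorten its consensus. That does harm when the spacer is compared with something lacking those bases. Against a phage, they add mismatches and can displace the flank in which the protospacer adjacent motif is sought.

My comparison, though, is between two arrays, and the supposed match is complete. If eight bases of every entry were really repeat, removing them from both lists would leave four identical sequences of about 32 bases, still in the same order. Independent acquisition would be just as implausible.

I'll compare the lists as annotated and, if they match, report common ancestry of the arrays.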